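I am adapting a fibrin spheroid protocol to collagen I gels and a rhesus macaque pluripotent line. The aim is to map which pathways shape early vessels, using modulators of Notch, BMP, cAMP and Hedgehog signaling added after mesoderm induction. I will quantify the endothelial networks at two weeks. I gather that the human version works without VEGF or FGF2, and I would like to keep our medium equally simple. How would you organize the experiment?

Plan on two growth factor conditions, because a pathway's apparent role can change with the medium. In fibrin, one human line makes similar networks with or without added VEGF and FGF2. Nevertheless, Notch inhibition with DAPT leaves no evident vessels with the factors, and merely thinner, shorter ones without. Basal medium also misses the endothelial sheets that 8Br-cAMP produces with supplements, while supplements understate vessel loss with LDN-193189. Whether macaque cells in collagen behave likewise is something you will have to test.

1. Start from the human induction of 6 µM CHIR99021 on days 0–2, followed by a complete medium change, and check that it suits your cells. The accompanying 5 µg/ml aprotinin, omitted on days 2–4, is there to protect fibrin, so include it in any fibrin reference gels.
2. Establish whether controls form networks in serum-free LaSR alone and with 50 ng/ml VEGF plus 20 ng/ml FGF2. If basal controls fail, try the lowest supplementation that supports networks as your second condition.
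3. Apply every modulator in both conditions on days 2–12, refreshing every three days. Include vehicle controls in each.
4. Image on day 6 and days 12–14. Measure final area, branch count, branch length and diameter. Score sheets and rounded cells separately, because network measurements can overlook them.
5. Compare each treatment with vehicle in its own medium, and enter both responses on your map.
6. Before considering a single medium, run 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several of your other modulators in both, with at least three gels per condition. If any effect differs between media across two differentiations, retain both. If clear effects occur and all match, one is reasonable for similar compounds.

Since your panel spans quite different pathways, order enough cells and collagen to build the whole map in both conditions.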